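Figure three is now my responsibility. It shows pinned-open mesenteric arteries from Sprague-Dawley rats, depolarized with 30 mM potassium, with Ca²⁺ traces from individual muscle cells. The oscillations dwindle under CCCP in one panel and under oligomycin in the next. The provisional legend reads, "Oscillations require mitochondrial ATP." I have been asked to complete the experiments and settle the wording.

That legend is premature, because oligomycin can imitate CCCP by producing reactive oxygen species (ROS) that quiet the cells. I'll rerun both panels, plus vehicle, with and without the antioxidant MitoTEMPO at 10 µM, comparing 1 − after/before across rats. I'll also track superoxide and total ROS. If MitoTEMPO protects against oligomycin only, my legend will report an oxidative contribution and probably separate mechanisms. ATP gets the blame for leftover inhibition only if ROS were controlled and measured ATP fell. Not every laboratory sees the same thing, so I must check for protection here.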